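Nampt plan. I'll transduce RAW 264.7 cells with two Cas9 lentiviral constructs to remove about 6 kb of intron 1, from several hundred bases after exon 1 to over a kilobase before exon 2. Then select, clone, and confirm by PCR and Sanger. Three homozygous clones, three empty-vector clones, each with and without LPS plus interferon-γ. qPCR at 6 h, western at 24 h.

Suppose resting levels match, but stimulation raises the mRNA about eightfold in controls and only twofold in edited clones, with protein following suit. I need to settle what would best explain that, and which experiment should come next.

The signal begins with LPS and interferon-γ activating NF-κB and STAT1. A clone that responds poorly would induce less Nampt regardless of the deletion, but that is unlikely to recur in all three independent edited clones and none of the controls. Measuring Irf1 and Nos2 in the same RNA would check it.

Next, the transcript must be spliced, and a shortened intron could divert RNA into aberrant products that decay or escape the primers. However, the donor, branch point and acceptor all lie well outside the deletion. Explaining the result would require losing about three quarters of the stimulated message while losing none at rest. Matching baselines make that unlikely, and RT-PCR across exons 1 to 3 can confirm normal joining.

The mature message then has unchanged coding and untranslated sequences, so its stability and translation should be unchanged. Some NAMPT protein is secreted and missed in lysates, but secretion cannot explain the mRNA deficit. The protein following the mRNA places the loss upstream.

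The best explanation is therefore that the deletion removes a stimulus-responsive enhancer, plausibly STAT1-driven, with the remaining twofold induction coming from the promoter or other elements. The next experiment is to locate it by STAT1 and H3K27ac ChIP across the interval in resting and stimulated control cells, then make small deletions or motif mutations at the inducible peak. Reduced induction of Nampt pre-mRNA, measured outside the edit, with normal resting expression would confirm the element.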